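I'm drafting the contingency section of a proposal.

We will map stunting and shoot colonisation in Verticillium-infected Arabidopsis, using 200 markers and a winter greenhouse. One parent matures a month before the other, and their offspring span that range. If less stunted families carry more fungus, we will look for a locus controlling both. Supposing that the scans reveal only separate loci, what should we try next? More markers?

Consider what else distinguishes your families. A side trait that boosts scores can create a pattern which gets credited to something more interesting. A protein interaction predictor, say, can seem gifted at finding new partners when it simply favours self-binding, a far likelier event.

Your side trait is speed of development. Slow families can lose more height while admitting less fungus to their shoots. This probably makes the healthiest-looking families somewhat more colonised, at around r = 0.3, and could send you hunting for a shared defence gene that needn't exist.

Separate loci are compatible with correlated traits. Before buying markers, record days to maturity in the mock plants and multiply its correlations with relative height and colonisation. If both are near −0.5, development alone predicts +0.25. Next, calculate the partial correlation controlling for maturity, bootstrapping families for an interval. Map maturity too, and compare its loci with both sets. Repeat in spring and analyse that separately, because development may explain less in winter.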